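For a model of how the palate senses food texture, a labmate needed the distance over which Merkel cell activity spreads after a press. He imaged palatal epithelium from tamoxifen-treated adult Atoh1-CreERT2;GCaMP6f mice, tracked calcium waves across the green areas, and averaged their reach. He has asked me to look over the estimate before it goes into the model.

Hold the estimate back until the responding cells are identified. This driver can label mainly non-Merkel cells in the palate, and they produce their own waves when compressed. Stain for GFP and keratin 8, then divide the overlapping area by all GFP-positive area. The evidence for mislabeling is limited, so let that check decide. If overlap is low, attribute the waves to labeled epithelium and repeat with VGLUT3-Cre, checked the same way. Measure individual cell bodies about 9–12 µm wide, and build the Merkel cell model only from those.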